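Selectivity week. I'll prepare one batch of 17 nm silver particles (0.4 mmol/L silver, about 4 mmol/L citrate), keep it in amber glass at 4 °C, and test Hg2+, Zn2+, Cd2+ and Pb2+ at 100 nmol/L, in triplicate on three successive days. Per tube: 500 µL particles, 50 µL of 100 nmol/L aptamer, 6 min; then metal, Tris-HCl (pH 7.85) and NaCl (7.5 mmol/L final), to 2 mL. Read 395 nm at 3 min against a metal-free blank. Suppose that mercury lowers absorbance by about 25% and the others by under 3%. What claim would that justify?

Each tube contains 100 µmol/L silver, 2.5 nmol/L aptamer and about 1 mmol/L citrate. The metals are compared at equal concentration in the same medium, and a 25% fall against less than 3% is a difference of more than eightfold.

One concern is that citrate, in roughly ten-thousandfold excess, complexes much of the zinc, cadmium and lead, so their weak responses may partly reflect masking. That would matter for a claim about the aptamer's intrinsic affinities. However, the citrate comes with the particles and will be present whenever this assay is run, so any masking is a legitimate part of the assay's selectivity.

Mercury could also react directly with silver instead of acting through the aptamer. At 100 nmol/L, though, there is only one mercury ion per thousand silver atoms, or roughly one per hundred surface atoms. Oxidation on that scale cannot consume a quarter of the silver, and although surface deposition might contribute some damping, the response would still be specific to mercury among these metals. Ageing of the batch is a smaller concern still, since citrate-stabilised particles kept cold and dark should change little in three days, and each day's blank accounts for modest drift.

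The result would justify the claim that, under these conditions and at 100 nmol/L, the assay responds selectively to Hg2+ over Zn2+, Cd2+ and Pb2+, with a signal more than eight times larger, reproduced over three days with one particle batch. The plan supports that claim as it stands. Performance in mixtures, with large excesses of the other metals or in natural waters would be a separate claim.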